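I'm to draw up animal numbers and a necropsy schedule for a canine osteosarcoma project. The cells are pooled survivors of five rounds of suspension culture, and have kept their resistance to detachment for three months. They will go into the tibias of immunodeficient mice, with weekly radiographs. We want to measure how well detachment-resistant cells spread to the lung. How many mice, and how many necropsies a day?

Before calculating power, I notice that the material is enriched under one pressure and then expanded under another. Whatever thrives during the second stage inherits the experiment. Plasmids carrying bacterial defense genes can come back from a cloning strain disabled again and again, possibly because intact copies harm that host. Picking more colonies is a poor answer to a consistent bias.

More mice would be an equally poor answer if ordinary cells that survived suspension prevail in every animal. I'd get a precise overestimate of what the resistant cells do. Invasion-selected breast cancer cells can keep their trait for months while parental-like companions produce nearly all the lesions. For this sarcoma, that's only a suspicion.

I'll therefore schedule a marker search first, using DNA content and copy number, with barcoded, characterized clones as a fallback. A small pilot will compare the resistant population's share of the inoculum with its share of each bone tumor and lung lesion, excluding mouse cells. If it persists, I'll size the study on lesions attributable to it. If it disappears, I'll purify it, retest it and inject it separately. Daily necropsies will be capped at what we can process unfixed.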